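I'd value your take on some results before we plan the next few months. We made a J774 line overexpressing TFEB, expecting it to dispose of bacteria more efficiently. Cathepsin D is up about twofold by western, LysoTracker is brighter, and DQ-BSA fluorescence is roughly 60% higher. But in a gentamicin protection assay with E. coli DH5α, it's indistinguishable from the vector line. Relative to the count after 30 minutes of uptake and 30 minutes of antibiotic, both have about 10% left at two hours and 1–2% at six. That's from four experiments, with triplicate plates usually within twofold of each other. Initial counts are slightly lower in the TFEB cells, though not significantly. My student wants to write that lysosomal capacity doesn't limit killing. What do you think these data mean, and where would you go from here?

I wouldn't write that yet. Your data show more lysosomal proteolysis without a detectable change in late DH5α survival, but your baseline comes an hour after uptake begins, when much of the killing may already be over. The lower initial TFEB counts could even reflect faster killing, which normalising would hide, although reduced uptake or fewer cells would look the same. Twofold scatter could also conceal a modest effect.

1. Measure the first hour. Spin bacteria onto chilled cells, warm for 10 minutes, wash, and plate at 0, 10, 20, 40 and 60 minutes. Count internalised bacteria per cell in parallel, using inside/outside staining, to separate uptake from survival.
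2. Measure digestion separately, since TFEB may speed disposal of bacteria already dead. Time individual GFP bacteria from engulfment to signal loss, remembering that acid also quenches GFP, and use mCherry loss or bacterial breakup to follow degradation.
3. Check that the assay responds to lysosomal function, using 100 nM bafilomycin and, separately, protease inhibitors.
4. Try a tougher target, such as Salmonella or Staphylococcus aureus, because DH5α may be too easy to kill.

I'd let the first experiment decide the next few months. If early killing also matches, with tight confidence intervals, your student can write that TFEB overexpression doesn't accelerate DH5α killing in J774 cells.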